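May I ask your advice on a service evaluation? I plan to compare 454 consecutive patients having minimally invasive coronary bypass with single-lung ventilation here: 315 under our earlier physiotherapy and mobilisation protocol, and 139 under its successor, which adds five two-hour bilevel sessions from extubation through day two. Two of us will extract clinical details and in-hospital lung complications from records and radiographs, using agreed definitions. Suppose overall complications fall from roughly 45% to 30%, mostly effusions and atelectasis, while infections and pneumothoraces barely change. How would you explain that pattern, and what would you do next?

I'd start with what positive pressure can do. Single-lung ventilation and a painful thoracotomy leave collapsed lung that bilevel support can reopen. Basal collapse and small effusions overlap on portable radiographs, so better aeration could reduce both labels. I wouldn't expect fewer pneumothoraces, and infections are probably too uncommon to show a change.

Could the later patients simply be fitter? The fall is 15 percentage points, with a rough 95% interval of 6 to 24. A factor that doubled risk from 35% to 70% would need to become about 40 points less prevalent to explain it all. Shifts in age, lung disease, mobility or reoperation that large seem unlikely in consecutive patients at one centre, even in combination, and would be visible in your records.

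I also wonder about changes over time, such as shorter operations, different drain handling or fewer radiographs. These could contribute, particularly to effusions, but explaining the whole fall would take a substantial change in practice, and you describe none.

My likeliest reading is therefore a real benefit from lung recruitment, reported as an association with the new protocol, with effects on infection and pneumothorax unresolved. Next I'd adjust for the main risk factors, compare imaging frequency, and plot complications by quarter, looking for a step at the changeover. I'd also check whether oxygen needs, drainage procedures and length of stay improved, since minor radiographic findings may matter little to patients. If the benefit holds, I'd keep the protocol and pursue a randomised comparison.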